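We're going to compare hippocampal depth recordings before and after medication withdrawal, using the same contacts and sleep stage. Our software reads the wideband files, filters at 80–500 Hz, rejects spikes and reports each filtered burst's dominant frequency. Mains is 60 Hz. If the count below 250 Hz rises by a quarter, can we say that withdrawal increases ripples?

Best answer: Notice that your lowest category has no way to turn away something slower. Short-lived oscillations occupy a wide stretch of spectrum, so powerful ones below a cutoff still register above it, and filtering erases the evidence of where they were centered.

Your ripple count will therefore include gamma bursts, which can make up around a fifth of detections. If withdrawal made those stronger or more frequent, the count could rise with ripples unchanged. You could claim only more detected oscillations.

The detection band doesn't tell you an event's frequency, so measure that on the wideband signal. Deal with the 60 Hz line noise first, then read each spectrum at the event's envelope maximum, searching from well below 80 Hz, say 60, up to 500 Hz. Tally peaks under 80 Hz separately in both conditions, and claim more ripples only if the rise holds for peaks from 80 to under 250 Hz.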